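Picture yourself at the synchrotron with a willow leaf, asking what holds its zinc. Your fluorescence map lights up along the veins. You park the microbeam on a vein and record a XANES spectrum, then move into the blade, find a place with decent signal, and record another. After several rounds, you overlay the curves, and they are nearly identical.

Have you learned what binds zinc across the leaf? Remember how you chose those blade positions. You needed decent signal, so you may have picked moderately enriched tissue every time. The dim expanse you skipped could hold most of the zinc, with a different ligand in charge. So spread the beam over intact tissue, record bulk XANES, and compare your veins with that, keeping the standards and calibration the same. Let the bulk spectrum speak for the leaf. Without it, you can speak only for the places where you parked.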